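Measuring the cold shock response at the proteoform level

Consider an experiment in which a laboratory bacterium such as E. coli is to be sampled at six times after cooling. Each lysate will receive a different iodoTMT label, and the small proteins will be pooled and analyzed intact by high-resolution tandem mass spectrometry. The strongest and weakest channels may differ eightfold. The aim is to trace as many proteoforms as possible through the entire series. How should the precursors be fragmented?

The obvious choice, one stepped HCD scan at 30/40/50%, yields a complete reporter series for only about a quarter of cysteine-containing identifications. Accurate ratios among that minority conceal the gap. If the favored explanation is right and sequencing energies detach reporters inefficiently, the scan is serving two conflicting needs.

Assigning each task its own scan approximately doubles the proteoforms quantified, while identifications fall by about 30%. For this series, acquire 25% CID for sequence and 80% HCD for reporters, and count only cysteine-containing proteoforms with all six channels.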